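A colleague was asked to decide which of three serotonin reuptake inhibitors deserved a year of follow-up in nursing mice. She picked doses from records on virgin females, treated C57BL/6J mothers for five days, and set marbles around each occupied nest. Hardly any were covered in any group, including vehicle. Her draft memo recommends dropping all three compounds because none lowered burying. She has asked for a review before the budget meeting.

These data cannot justify dropping anything. A dam with her pups typically buries about one of 20 marbles, so active and inactive compounds look alike. Moving the family to a new cage would leave that problem intact.

Repeat the screen with litters removed. Use day 10 dams with six pups each, and keep the pups warm in a separate room. After a fixed 30 minutes alone on 5 cm of sawdust, each dam gets 20 marbles for 20 minutes. Score those covered by two-thirds or more.

Because this advice rests on sparse evidence, first confirm that separation raises burying in untreated dams. Use that rise to judge a plausible decrease, and allow 16 × (SD / decrease)² dams per arm.

Revisit the doses in lactating animals too. Repeated low-dose citalopram can nearly eliminate burying in separated dams yet do nothing in virgins. Rank the compounds only once vehicle counts are well above zero and rotarod and activity comparisons among dams exclude sedation. The ranking will apply to burying during separation.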